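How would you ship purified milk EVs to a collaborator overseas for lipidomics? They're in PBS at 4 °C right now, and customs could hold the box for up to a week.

I'd freeze them now and ship on dry ice with a courier that replenishes it during customs holds, such as World Courier. Cold packs won't last a week, and lipids continue to hydrolyse and oxidise at 4 °C.

Keep them in PBS without cryoprotectant, since vesicle damage from one freeze matters little for total lipid extraction. Aliquot into screw-cap polypropylene cryovials, flush with nitrogen or argon if available, snap-freeze and store at minus 80 °C. Include a PBS blank in identical tubes and keep a backup set.

Pack the vials in a sealed bag with absorbent, inside a thick, vented foam box with about 20 kg of dry ice. Allow for losing 2 to 3 kg daily, add a temperature logger, and label it UN1845 with the dry ice weight. If replenishment isn't available, use a liquid nitrogen dry shipper rated for at least two weeks.

Have your collaborator confirm import requirements first, because animal milk products often need a permit or veterinary certificate, and human milk has its own rules. State the species and research use on the invoice, get the courier to check the paperwork in advance, and dispatch on a Monday.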